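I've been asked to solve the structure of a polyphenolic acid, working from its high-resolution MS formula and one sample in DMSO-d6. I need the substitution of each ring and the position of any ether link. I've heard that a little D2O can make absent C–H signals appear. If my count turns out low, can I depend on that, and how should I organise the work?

First, what do I risk by skipping it? In plain DMSO-d6, salvianolic acid O shows no signal for an aromatic proton or for an oxymethine proton across the ether from it. I could draw a trisubstituted ring as tetrasubstituted, and I would lack the NOESY contact that locates the link. D2O brings both protons back as broad singlets.

For that compound, then, the remedy is real. Applying it to mine is an extrapolation. Salvianolic acids K and P give full counts with D2O present, each with a broad oxymethine signal, but that doesn't tell me they would lose anything without it. Still, trying costs one more spectrum, and the formula will tell me whether it has worked.

I'll start by subtracting OH and COOH from the formula's hydrogens to get a target. Then I'll integrate the C–H signals and check that each coupling has a partner. If I reach the target, I can carry straight on.

If I don't, I'll put a few microlitres of D2O into the same tube and acquire again with every setting left alone. The essential thing is to search for new peaks and integrate them, even low, wide ones I would normally pass over. Should I still be short, the substitution stays undecided.

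Next come the carbons. The ¹³C spectrum can have gaps even at sites whose protons have returned, so I'll read those shifts from HSQC and HMBC, at room temperature first. Running them at 328 K is a fallback, though I wouldn't bank on an improvement.

With a full count, I'll connect the units through HMBC and find the ether through NOESY, including the recovered protons' cross-peaks. I'm booking time for two proton spectra, and I'll draw no rings until I've met the target.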